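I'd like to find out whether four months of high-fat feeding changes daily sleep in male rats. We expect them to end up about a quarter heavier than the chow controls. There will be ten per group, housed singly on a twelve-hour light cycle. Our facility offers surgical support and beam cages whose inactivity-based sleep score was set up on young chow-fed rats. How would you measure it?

Notice that the convenient score was tuned on subjects resembling only your controls. A calibration treats the build and habits of its source as universal, so its estimates for anything else tend to drift toward that source. Materials scientists meet this when they predict a bath-printed gel's stiffness from cast samples. The print is far softer than predicted, probably because bath particles leave holes in it.

Your heavy rats might likewise be scored as sleeping like lean ones, giving a false negative. In obese mice, beam scoring can remove the excess sleep that EEG shows, whether the cutoff is 20, 30, 40 or 50 seconds. The reason is unsettled, and for rats this is only a suspicion.

I'd measure sleep by EEG/EMG and call the beam counts locomotor activity, especially as diet may alter one without the other. If you want the beam score for later cohorts, record both simultaneously. Subtract EEG sleep from beam sleep for each rat in each light phase, then subtract the lean group's mean bias from the obese group's. Adopt the score only if that difference is small beside the effect you expect.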